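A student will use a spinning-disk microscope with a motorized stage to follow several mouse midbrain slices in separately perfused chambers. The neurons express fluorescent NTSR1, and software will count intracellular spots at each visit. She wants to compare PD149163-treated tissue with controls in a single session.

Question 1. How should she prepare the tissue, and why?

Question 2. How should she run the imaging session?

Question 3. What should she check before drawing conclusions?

**Answer 1.** She should recover the slices in 1 μM SR48692 and leave them in it until imaging. Slicing is thought to release native peptide that sends NTSR1 into the cell. Without this reversible antagonist, every chamber could begin with inflated counts and depleted membranes, a loss that parallel controls and automated counting cannot repair.

The slices are cut 250 μm thick at 4 °C in a carbogenated mixture of (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂. They spend 30 minutes in it at 33 °C, then wait at room temperature. The antagonist is optional during warming but required for the whole wait.

**Answer 2.** She loads slices into drug-free, carbogenated ACSF at 31–34 °C, composed of (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂. After an initial stack at each position, the test chambers receive 10 μM PD149163, enough to trigger uptake even if some blocker remains. The stage returns every 15 minutes for one hour, and vesicle-sized spots are scored against each slice's initial number, since protection never eliminates them all. Between sessions, agonist-exposed parts are replaced, while antagonist-exposed parts get a 70% ethanol rinse and then a water rinse.

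**Answer 3.** One chamber should remain untreated and another should contain antagonist throughout. Neither should gain spots, whereas test slices should stand apart within 15–30 minutes. Delayed uptake in cells with strong surface signal means she should prolong the wash.

Peptide release is inferred and the size of the benefit is unknown, so she should also pilot agonist on unprotected tissue. Residual drug makes potency, onset and low-dose measurements uncertain. Any other receptor needs fresh validation. Delta opioid receptors, for example, require electrical activity to be suppressed by ion substitution, because antagonist does not reverse their redistribution after slicing.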